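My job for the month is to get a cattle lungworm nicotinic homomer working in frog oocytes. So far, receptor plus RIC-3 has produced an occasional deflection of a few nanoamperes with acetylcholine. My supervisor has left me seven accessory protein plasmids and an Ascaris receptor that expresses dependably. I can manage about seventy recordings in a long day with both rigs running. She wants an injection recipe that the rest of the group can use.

It's tempting to put all seven in one tube, but a blank result would tell me very little. Proteins that each rescue a receptor can lose that effect in company, even NRA-2 with NRA-4.

Seventy recordings buys five groups of fourteen. I'll use the Ascaris control, my receptor with RIC-3, and that same mix with one extra helper per group: NRA-2, NRA-4 or EMC-6. The other plasmids can wait. I'll inject 12.5 ng of each cRNA in 50 nL and compare responses to 100 µM acetylcholine within each day, making no decisions before day three.

I'd bet on NRA-2, though the basis is slim and noisy, so whichever wins has to win again in a second batch. That becomes the provisional recipe. Any further protein must earn its place by raising the current above that level, with filler cRNA keeping total RNA matched. If the singles all fail, I'll move to pairs.

Should currents remain tiny, I'll borrow the Ascaris large intracellular loop and rescreen, warning everyone that the chimera's pharmacology is approximate.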